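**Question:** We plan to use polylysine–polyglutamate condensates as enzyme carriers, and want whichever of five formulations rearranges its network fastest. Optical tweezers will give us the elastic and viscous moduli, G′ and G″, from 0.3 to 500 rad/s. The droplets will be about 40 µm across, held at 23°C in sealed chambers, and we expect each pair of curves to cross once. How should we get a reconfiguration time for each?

**Best answer:** Evaporation is the usual concern, but your sealed chambers cover that.

Think instead about reducing a whole curve to one number, which means assuming how many processes shaped it. Whatever an assumption gets wrong is passed to the number you extract. Electrophysiologists meet this when they calibrate a voltage dye with borrowed ion permeabilities: overstate the sodium and chloride terms, and the dye looks too sensitive, however smooth the calibration.

Your tempting shortcut is the inverse of the crossing frequency, which assumes one relaxation mode. Condensates often have two, attributed to fast conformational motion and slower network reconfiguration. The two-mode equations show that once the fast mode's viscosity exceeds about a quarter of the slow mode's, even a single clean crossing lies nearer the fast time. Your estimate could be severalfold to over tenfold too short, and a sluggish carrier could win.

So fit both moduli together to two Maxwell components, with ω in rad/s:

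G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²]

G″ = Σ ηᵢω/[1 + (ωτᵢ)²]

Keep the viscosities ηᵢ and times τᵢ shared and nonnegative, and drop to one mode if that fits adequately. Check that the slower time, τ₁, has its inverse inside your frequency range. Then bootstrap over replicates and choose the shortest τ₁, treating differences within uncertainty as unresolved.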